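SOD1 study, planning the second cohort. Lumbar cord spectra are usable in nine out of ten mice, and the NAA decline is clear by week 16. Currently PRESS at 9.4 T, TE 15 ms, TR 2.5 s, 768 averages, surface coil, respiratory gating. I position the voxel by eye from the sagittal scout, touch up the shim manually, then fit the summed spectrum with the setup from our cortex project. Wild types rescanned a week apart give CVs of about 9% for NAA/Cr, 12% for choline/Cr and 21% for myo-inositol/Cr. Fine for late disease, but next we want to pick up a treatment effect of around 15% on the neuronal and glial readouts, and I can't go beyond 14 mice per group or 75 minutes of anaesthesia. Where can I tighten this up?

Concentrate on myo-inositol, starting with the cortex fitting setup, because much of that signal in lumbar cord may be glycine. With 14 per group, 80% power for a 15% effect needs a total CV below about 13.5%, including biological variation. NAA probably qualifies, choline is marginal, and myo-inositol can only resolve about 23% at best.

1. Add glycine to the basis if missing, since it appears to dominate the 3.56 ppm peak in lumbar grey matter. Fit up to 4.2 ppm to include myo-inositol's 4.06 ppm resonance. Report their sum if they won't separate, but not as a glial readout. Check that the macromolecule model suits cord.
2. Correct frequency and phase before summing, and reject corrupted transients, since gating leaves residual breathing effects. If single shots are too noisy, align blocks of 8 to 16.
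3. Place the voxel using axial and sagittal images and a fixed vertebral landmark, because the grey/white mix affects glycine content and your ratios.
4. Use field-map or FASTMAP shimming with a fixed water linewidth cutoff, around 28 Hz.
5. Add an unsuppressed water scan, since creatine may change with disease.
6. Scan before treatment and use that baseline as a covariate.

Try the first two on your wild-type rescans, as far as the saved data allow. If myo-inositol's Cramér-Rao bounds approach the retest CV, noise or overlap dominates, so extend your 32 minutes of averaging to about 48 for up to 18% less noise. If they're much smaller, prioritise positioning.

Should its CV stay high or its bounds mostly exceed about 15% with glycine included, make NAA primary and use GFAP and Iba1 histology for glia.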